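A reagent can act only on what it reaches, so whatever encloses a target can make it seem insensitive or scarce.

Biochemists may meet this when they put a transport protein into artificial membranes. An oily inhibitor that works well in lifelike lipids can need a far higher dose in short, saturated ones, possibly because it sinks into them less readily. The protein stays active, giving no hint of trouble.

Microbiologists get equally little warning when extracting Staphylococcus aureus with strong acid. The cells die and protein yield looks normal, yet mass spectrometry identifies much less than after mechanical breakage. An incompletely disrupted wall is the suspect. In both cases, it helps to deal with the enclosure.

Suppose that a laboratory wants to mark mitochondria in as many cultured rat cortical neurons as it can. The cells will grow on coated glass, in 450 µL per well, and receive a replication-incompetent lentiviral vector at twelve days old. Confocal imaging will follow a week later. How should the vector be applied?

The counterpart of the lipid or wall is the hyaluronan-rich matrix that neurons assemble as they mature. It seems to screen out some vector, and simple addition leaves usable neurons unmarked. Living cells cannot be rebuilt in new lipids or broken apart, but they tolerate a modest dose of hyaluronidase, which increases labelling without detectable added death.

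Prepare the bovine testicular enzyme fresh, at 90 U/mL in complete medium. Keep 300 µL in each well, minus the vector's volume, then add 150 µL of warm enzyme and the vector. Leave this 30 U/mL mixture for at least 48 hours. Compare mitochondrial appearance with enzyme-free wells, and lower or omit the dose if it differs.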